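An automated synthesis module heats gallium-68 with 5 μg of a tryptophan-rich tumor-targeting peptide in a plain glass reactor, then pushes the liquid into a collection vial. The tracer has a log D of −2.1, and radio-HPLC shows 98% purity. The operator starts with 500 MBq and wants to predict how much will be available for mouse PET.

**How much should she expect to collect?** She should budget below 100 MBq before decay. Hydrophobic residues can hold over 80% on glass despite negative log D, and HPLC sees only liquid.

**What should she change?** She should silanize the reactor and try 5, 15 and 30 μg. Because evidence on these losses is sparse, she should assay the drained reactor and divide decay-corrected collected activity by starting activity.

**Will more peptide weaken the tumor signal?** It need not, because uptake can peak at intermediate molar activity. Biodistribution will locate her tracer's range.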